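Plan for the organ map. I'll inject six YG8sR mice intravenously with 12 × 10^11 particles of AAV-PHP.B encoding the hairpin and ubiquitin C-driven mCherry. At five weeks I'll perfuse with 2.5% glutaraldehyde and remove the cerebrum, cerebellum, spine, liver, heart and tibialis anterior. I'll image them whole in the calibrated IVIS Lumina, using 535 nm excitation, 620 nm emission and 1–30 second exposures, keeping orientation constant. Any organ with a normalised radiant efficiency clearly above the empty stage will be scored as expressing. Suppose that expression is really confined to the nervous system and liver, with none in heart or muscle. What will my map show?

The scoring rule assumes that an organ without mCherry looks like the empty stage. However, the two also differ in the presence of tissue and fixative. Calibration and normalisation correct for illumination, exposure and area, but they do not remove light emitted by the specimen itself.

Native tissue already fluoresces under green excitation, and with some filter leakage this alone can put an organ above an empty stage. Glutaraldehyde makes the problem much larger. It reacts with protein amines to form conjugated products that fluoresce broadly, including at 620 nm under 535 nm excitation. Perfusion at 2.5% generates these throughout each organ, and protein-rich heart and skeletal muscle should be strongly affected. To cause a false positive, this background need only clearly exceed a nearly dark stage, which it should do easily. It may even rival the real mCherry signal. Changing the exposure will not help, since both signals accumulate together.

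Nor would the background cancel in comparisons between organs. They differ in thickness, pigment, protein content and quality of perfusion, so heart or muscle cannot serve as a blank for brain, and the brightness ranking need not follow expression.

The map will most likely show all six organs as expressing, including falsely positive heart and tibialis anterior, and so suggest body-wide expression. Instead, the mice should be perfused with PBS and the organs imaged fresh, with each scored against the same organ from uninjected YG8sR mice on the same diet and with identical handling and settings. If fixation is necessary, brief paraformaldehyde fixation with matched controls is preferable. Weak or doubtful signals can be checked by mCherry immunoblot or transcript measurement in unfixed tissue.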